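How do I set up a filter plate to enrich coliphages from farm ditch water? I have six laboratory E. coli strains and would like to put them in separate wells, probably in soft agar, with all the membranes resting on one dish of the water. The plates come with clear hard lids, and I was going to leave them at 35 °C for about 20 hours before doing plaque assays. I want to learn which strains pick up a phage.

The most useful change is to seal the wells with adhesive PCR film. The supplied lid seems the natural cover, but it can make water that contains phage look negative. With lambda on E. coli overnight at 37 °C, 0.5% agar wells produce phage under film and nothing under a loose lid. Broth wells produce it either way, with higher titres under film.

Lidded wells can also look emptier afterwards, even without bacteria. Film may help by retaining liquid, or by altering gas exchange and hence host growth, but you can choose a cover without settling that.

Since your phages and incubation differ, run one control plate first:

1. Take off the underdrain. In both halves of the plate, fill replicate wells with host in broth, host in 0.5% agar, and medium containing no host. Record how much you load.
2. Cover one half with Microseal B film, leaving only the loose lid over the other.
3. Lower the membranes onto a reservoir holding 10^6 PFU/mL of a phage known to infect that host. Use the time and temperature you intend for the ditch water.
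4. Measure how much broth remains. Mix each agar well with phage buffer, then filter and titre all the wells without pooling them.

Read the host-free wells first. Diffusion alone can raise them to the reservoir's titre, so host wells have to beat them to show enrichment. If the sealed host-free wells have no phage, check that the membranes are in contact with the liquid, that the phage passes through, and that it survives the incubation.

Next compare the covers. Higher titres under film mean you should seal. Equal or better enrichment under the lid, once you account for lost volume, supports the lid for that combination of phage, host, medium and incubation.

Otherwise, put film on the six-strain plate. Keep any confirmed phage you get from a lidded run, but repeat its negatives under film before crossing off a strain.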